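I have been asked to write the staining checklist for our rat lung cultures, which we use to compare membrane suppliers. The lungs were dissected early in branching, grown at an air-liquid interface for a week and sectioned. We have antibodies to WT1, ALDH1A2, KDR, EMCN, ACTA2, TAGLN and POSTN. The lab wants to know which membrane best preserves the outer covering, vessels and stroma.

I can't require a mesothelial rim, even facing the air. In week-long E12.5 mouse cultures, WT1, ALDH1A2 and KDR can mislead even in controls, while ACTA2, TAGLN, EMCN and POSTN keep their patterns. That evidence is thin, and rat needs its own check. I'll stain independent day-seven controls from our usual membrane beside uncultured rat lung, keeping only markers that consistently label the right structures in both. Unless WT1 or ALDH1A2 passes, I'll record mesothelium as not assessable, and no membrane will lose points for a missing outline.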